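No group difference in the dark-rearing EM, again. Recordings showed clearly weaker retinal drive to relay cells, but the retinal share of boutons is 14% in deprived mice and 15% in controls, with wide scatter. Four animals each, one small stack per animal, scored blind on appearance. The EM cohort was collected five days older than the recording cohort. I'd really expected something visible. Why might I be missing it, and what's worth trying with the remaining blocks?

My best bet is that bouton share doesn't track what changed. Retinal drive can weaken without any boutons disappearing, and your sampling could also miss a moderate loss. I'd consider these explanations in order.

1. The change is within boutons. Fewer release sites, lower release probability or fewer AMPA receptors could all leave the share intact. Reconstruct 30 to 50 retinal boutons per mouse and measure volume, active zone number and postsynaptic density area.

2. One small stack is unrepresentative. Retinal boutons cluster, and even 200 independent boutons give a 95% interval of about five percentage points either side of 15%. Sample five or more sites per mouse in a matched region of the dLGN core, using disector pairs of adjacent sections to keep costs down.

3. The ratio or the scoring hides a loss. Nonretinal boutons may decline too, and small retinal profiles without a pale mitochondrion are easily misclassified, even blind. Count each class per unit volume, follow ambiguous profiles through sections, and compare the unclassified fraction between groups. Interneuron dendritic terminals (F2 boutons) can also be large with pale mitochondria, padding the retinal count. This isn't true of every preparation, so check your retinal boutons and reclassify any that receive a synapse or join an interneuron dendrite.

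4. The cohorts differ. Five days matters most around P20 to P30, when these synapses are particularly sensitive to experience. Check the records for deprivation onset and any light exposure before perfusion. Only age-matched recordings or tissue will settle this one.

Start with the recordings, since that costs nothing. A higher paired-pulse ratio suggests lower release probability, while smaller quantal events suggest a receptor change, and either may be invisible in conventional EM. Weaker single-fibre responses with neither change suggest fewer release sites per axon. If maximal responses were preserved, similar numbers of boutons may simply be shared among more axons.

Then measure active zones in the existing stacks before cutting the blocks for wider sampling. Analyse by animal, bearing in mind that four per group will reveal only large effects. If those measures are also flat, report the confidence intervals and put further effort into age-matched physiology and VGLUT2 staining.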